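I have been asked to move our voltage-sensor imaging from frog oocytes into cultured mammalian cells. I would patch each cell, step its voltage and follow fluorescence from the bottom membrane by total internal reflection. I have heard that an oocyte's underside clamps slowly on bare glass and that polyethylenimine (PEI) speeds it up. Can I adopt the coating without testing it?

I need to test it. The slow underside and the benefit of PEI are established for peeled Xenopus oocytes. For my cells, that is a reason to check both. A brisk response at the pipette won't settle the matter, because the membrane I image could lag behind the rest, and I would read its charging as sensor movement.

I'll leave some clean coverslips bare and treat others for 30 minutes with PEI of molecular weight about 750,000 in saline, then rinse extensively. The recipe's 200 mM most plausibly means monomer units, so I'll use about 8.6 mg/mL.

On each surface, I'll stain cells with the fast voltage dye di-8-ANEPPS and record the bottom membrane during steps. The dye tells me when the voltage actually arrives there. I want charging several times faster than the sensor movement. Should it fall short, I'll image with long steps and measure fast kinetics separately.

My first microscope session goes to the dye comparison, before I fit any sensor rates.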